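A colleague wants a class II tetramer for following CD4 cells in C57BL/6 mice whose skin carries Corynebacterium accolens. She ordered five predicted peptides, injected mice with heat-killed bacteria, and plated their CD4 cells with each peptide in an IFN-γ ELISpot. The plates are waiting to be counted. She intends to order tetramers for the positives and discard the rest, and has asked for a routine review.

Swap the two antigens before discarding anything: inject the peptides, and put the killed bacteria in the wells. Bacterial priming probably divides the response among many epitopes, so even one that would make a good tetramer can look blank. Her plates may reveal a dominant epitope, but their negatives settle little. Peptide priming multiplies the relevant cells first, making natural processing easier to detect.

She should give each group one peptide, 100 µg subcutaneously with 25 µg LPS in incomplete Freund's adjuvant, and give controls adjuvant alone. On day 12, she should plate 500,000 CD4 cells from draining nodes and spleen with 300,000 irradiated naive splenocytes per well. Separate wells receive peptide at 25 µg/mL, titrated killed bacteria, medium, irrelevant peptide or ConA for about 46 hours. A candidate passes when peptide and bacterial counts, minus medium counts, both exceed those of the controls.

Support for this design is limited to one species, and its sensitivity advantage is unmeasured. She should verify each resulting tetramer in skin-colonized and sham-treated mice.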